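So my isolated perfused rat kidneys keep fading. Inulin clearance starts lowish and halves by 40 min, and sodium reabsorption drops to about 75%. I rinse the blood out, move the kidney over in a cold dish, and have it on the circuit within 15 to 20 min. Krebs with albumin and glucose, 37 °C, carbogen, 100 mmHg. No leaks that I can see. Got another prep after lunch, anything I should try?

My best bet is ischaemic injury during the transfer, since clearance is already low at the start. Cannulate the renal artery through the superior mesenteric artery with warm, oxygenated perfusate already running, then excise the kidney so flow never stops. If you can't do that today, flush immediately with a preservation solution such as HTK at 4 °C and shorten the gap, because a cold dish alone cools the core slowly. Rinse it out with perfusate before recirculating. If your current rinse is saline, it may add injury even when cold, probably by promoting cell swelling. That varies between labs and is uncertain for so short a gap, so compare starting clearance with each fluid over a few preps.

Next, add amino acids, since glucose-only kidneys lose function and develop thick ascending limb injury. A mixture is best, but 2 mM glycine plus 2 mM alanine is an easy start. Keep glucose at 5 mM.

Also filter the perfusate at 0.45 µm, use an inline filter and bubble trap, and check that pH is 7.4 when warm and gassed. Albumin should be around 6 to 6.5%, as much less impairs sodium reabsorption and more suppresses filtration. Make sure your 100 mmHg allows for the cannula's pressure drop.

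Flow will help separate these. Expect roughly 20 to 35 mL/min per gram. Low flow from the outset suggests ischaemic constriction or underpressure, falling flow with patchiness suggests emboli, and good flow with fading reabsorption suggests substrate or oxygen shortage.

Aim for sodium reabsorption above 90% for an hour. If it still fades, try washed red cells at 5 to 10% haematocrit another day.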